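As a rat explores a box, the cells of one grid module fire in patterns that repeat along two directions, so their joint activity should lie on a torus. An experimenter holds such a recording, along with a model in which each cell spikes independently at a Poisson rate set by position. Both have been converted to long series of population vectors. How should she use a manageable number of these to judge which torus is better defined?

Start with what makes a vector highly active. In the model, summed rates barely vary with position, so high totals are chance spikes. Selecting them concentrates noise, and random sampling works better. In the animal, high totals probably mark shared oscillation peaks, when patterns are most reliable. Selecting them reveals a torus that random sampling largely loses.

It follows that neither rule is neutral. She should compare both datasets under both rules, with equal counts and identical processing. Because the mechanism is uncertain, she should also multiply all model rates by one common rhythm and check that this control responds like the recording.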